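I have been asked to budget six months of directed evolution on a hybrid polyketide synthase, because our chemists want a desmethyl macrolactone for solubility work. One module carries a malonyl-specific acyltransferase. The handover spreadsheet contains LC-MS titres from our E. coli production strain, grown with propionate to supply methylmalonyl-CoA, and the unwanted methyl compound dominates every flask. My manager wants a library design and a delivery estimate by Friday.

Before budgeting any library, I need to retest this enzyme with more malonyl-CoA. Propionate boosts the competing extender, while the cell keeps malonyl-CoA low and spends it on fatty acids. The product ratio is roughly module selectivity multiplied by the ratio of those pools, so I could spend six months evolving a domain that already works.

I will integrate Rhizobium trifolii matC and matB under lacUV5 to import and activate malonate. I will compare that strain with its parent, each with and without 20 mM neutralized sodium malonate, keeping 20 mM propionate throughout. After six days of induction at 18 °C, I want to see desmethyl titre itself rise, dependent on both genes and feed.

The ratio can move over a hundredfold, although the evidence covers too few domains to promise that. If it barely moves, I will confirm by LC-MS that malonyl-CoA rose before proposing mutagenesis.

Friday's plan will make the library conditional. I will estimate delivery from the supplemented titre, which might still be only around a milligram per litre.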